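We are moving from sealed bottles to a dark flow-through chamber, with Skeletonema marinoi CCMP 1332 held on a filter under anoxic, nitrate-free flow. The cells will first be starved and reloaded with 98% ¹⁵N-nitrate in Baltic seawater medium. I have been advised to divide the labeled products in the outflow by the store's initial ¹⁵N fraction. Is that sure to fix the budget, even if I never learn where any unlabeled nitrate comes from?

Yes, it corrects for unlabeled nitrate whatever the source, although you should expect a nearly closed budget rather than a perfect one. Your loading procedure can leave this diatom's store only about half labeled, and the outflow's ¹⁵N then reveals only half of the product. Old nitrate might survive starvation, or unlabeled nitrate might enter during reloading. The arithmetic is identical either way. It needs the fraction to stay constant, and your nitrate-free flow gives the cells nothing to refill with.

For every loading, rinse the cells in salinity-matched, nitrate-free NaCl solution and freeze three pellets at -20°C as the flow starts. Obtain ¹⁵N-nitrate by the cadmium/sulfamic acid assay and divide it by total nitrate from a NOx analyzer to get f.

Run three chambers. For each product, multiply its ¹⁵N concentration by the volume of each outflow fraction, add up the fractions, and divide by f. Set the combined products against the drop in total cellular nitrate, and pursue other sinks or collection losses only for what is still missing.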